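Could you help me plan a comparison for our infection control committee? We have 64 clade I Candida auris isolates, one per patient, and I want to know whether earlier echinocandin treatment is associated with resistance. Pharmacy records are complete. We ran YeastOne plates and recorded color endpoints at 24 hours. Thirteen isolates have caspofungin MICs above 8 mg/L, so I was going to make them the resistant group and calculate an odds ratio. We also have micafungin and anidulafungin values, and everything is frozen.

Settle who belongs in the resistant group first. A value above 8 mg/L means that the whole caspofungin row stayed pink. FKS1 mutants do that, but so do some wild types whose growth is inhibited, because the dye responds to metabolism. Counting those as resistant could hide a real association with treatment.

1. Retest the thirteen on fresh plates and read them at 24 hours, with treatment histories concealed. Your recorded colors cannot tell you how much they grew.

2. Wherever caspofungin is pink throughout, examine the well bottoms with a magnifying mirror. Ignore color and take the lowest concentration showing about 50% less growth than the drug-free control. Note the endpoint used. Keep an off-scale result only if no well shows that reduction.

3. For rows that change color, use the first purple or blue well and disregard any pink beyond it.

4. Retain the color readings for micafungin and anidulafungin. Switching those to growth makes more resistant isolates appear susceptible.

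5. Screen all 64 isolates, and sequence FKS1 whenever either of those drugs exceeds 0.25 mg/L. The tentative CDC breakpoint of 4 mg/L can miss roughly a quarter to a half of mutants on these plates. The lower value is only a screen, so await confirmation before assigning groups.

6. Check the procedure locally, since the growth endpoint is subjective and off-label, the evidence is limited, and it has not been tested against patient outcomes. Have two blinded readers score both endpoints on sequenced mutants and wild types, including all-pink examples. Run reference microdilution from the same suspensions. Count false resistance and false susceptibility against both that method and genotype, because the reference also misses mutants.

7. Now cross-tabulate confirmed mutation status against prior treatment. Divide the odds of treatment among patients with mutants by the odds among the rest, and give an exact confidence interval. Repeat the calculation with any unresolved isolates placed in each group in turn.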